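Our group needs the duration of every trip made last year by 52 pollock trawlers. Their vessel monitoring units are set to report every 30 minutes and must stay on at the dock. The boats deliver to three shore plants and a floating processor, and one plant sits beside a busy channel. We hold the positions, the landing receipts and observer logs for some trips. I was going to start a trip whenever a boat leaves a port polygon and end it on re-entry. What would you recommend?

Plan on recovering port calls that the positions never show. Even with mandatory transmission, roughly one trip in eight can lack an in-port record at one end. Polygons then mistime trips or merge them, which can more than double a duration, and flagging the gaps repairs nothing.

1. Remove positions implying more than 14 knots. Tabulate gaps and their locations. Polygons suffice only if gaps near ports are negligible.

2. Give each plant and the floating processor a zone, and mark crossings as provisional boundaries. Use 10 nautical miles where boats approach only to call, and less beside the channel or fishing grounds.

3. Test gaps for hidden calls, which matters most. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are distances to port before and after the gap and v is transit speed. Split when a boat disappears inbound, reappears outbound and has time for a stop. Beside the channel, also use speed to distinguish stopping from passing. This is a starting test, so tune it per port against known trips.

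4. Match receipts by vessel, dates and fishing area to identify missing ports. If reaching a listed port requires an impossible speed, use the port nearest the last position.

5. Extend trips to the dock. For small zones, add distance divided by speed. For large zones, add the mean dock-to-boundary time from gap-free tracks, by port and direction. Skipping this loses about an hour and a half at each end with a 10-mile zone, while splitting midway through a gap can count dock time as sea time.

6. Drop trips of about four records or fewer, which are usually repeated boundary crossings.

Compare durations with observer logs, allowing about an hour, and plot disagreements because logs contain mistakes too. Inspect unusually long trips, especially those with gaps over four hours. Trips under about 200 minutes cannot be timed reliably.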